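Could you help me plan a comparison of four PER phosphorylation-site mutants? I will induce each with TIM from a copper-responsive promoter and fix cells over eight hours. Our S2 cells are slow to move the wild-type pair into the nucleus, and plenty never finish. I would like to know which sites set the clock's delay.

Start with wild-type PER and TIM plus either constitutive, full-length importin α1 or equal empty vector, scored blind at two, four and eight hours. If your cells are short of this importin, the delay may largely reflect that supply. Adding it speeds and improves entry in one slow subline, while extra in flies leaves behavioral period intact, so your lag cannot be assumed to be circadian. Omit it if the pilot shows no effect. If entry improves, assay all four mutants with and without it and report the dose sensitivity.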